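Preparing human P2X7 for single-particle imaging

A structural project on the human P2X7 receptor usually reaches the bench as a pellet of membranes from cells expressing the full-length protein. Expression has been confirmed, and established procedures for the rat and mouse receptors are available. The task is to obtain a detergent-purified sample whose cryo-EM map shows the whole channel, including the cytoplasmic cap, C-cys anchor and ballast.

The decisive choice is how much cholesteryl hemisuccinate (CHS) to supply at extraction. Rodent procedures pair 40 mM dodecyl maltoside (DDM) with 8 mM CHS, but the human receptor calls for about 17 mM CHS. With too little, its extracellular and transmembrane domains still reconstruct while its cytoplasmic domains are weak or missing. A borrowed recipe can therefore appear successful until the map is calculated.

1. Prepare the detergent. For a 50 mL extraction, use 1.02 g DDM and 517 mg CHS Tris salt, and sonicate the stock until dissolved. This is about 2:1 by weight, so a 5:1 or 10:1 premix will not substitute.
2. Homogenize the membranes in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol.
3. Add the stock to give final concentrations of 40 mM DDM and 17 mM CHS.
4. Mix for 90 minutes, then centrifuge at 186,000 × g for one hour, both at 4 °C. These are conventional settings.
5. Affinity-purify the supernatant in Tris-buffered saline containing 5% glycerol, 1 mM DDM and 0.2 mM CHS.
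6. Perform size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM.
7. Subject an early dataset to 3D classification, looking for otherwise matching classes with and without cytoplasmic density. Judge each preparation by the fraction of particles in the complete class.

If many particles are incomplete although a gel shows intact protein, reconsider the CHS supply before concluding that the domains are naturally mobile. Visible sterol is a poor test of success, because two CHS molecules per subunit may appear in the apo closed state but have not been seen in the ATP-bound open state.

The 17 mM figure rests on qualitative observations, and neither a minimum nor an optimum is known. Its value for nanodiscs or other proteins is untested.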